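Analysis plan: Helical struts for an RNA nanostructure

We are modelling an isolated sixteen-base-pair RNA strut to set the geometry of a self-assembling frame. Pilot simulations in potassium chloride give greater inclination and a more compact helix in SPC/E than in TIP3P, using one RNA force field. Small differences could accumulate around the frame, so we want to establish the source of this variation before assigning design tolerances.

The primary analysis will separate ion parameters from water, since the pilots changed both and hydration analysis cannot distinguish them. We expect SPC/E's potassium to explain most of the gap through greater major-groove and phosphate binding at equal concentration.

We will simulate all four water and ion-set pairings in replicate, with matching boxes and ion numbers. Crossed pairings will serve only for diagnosis. The outcome will be mean inclination over the central twelve pairs, which limits distortion from fraying.

With I(water, ions), A for SPC/E and B for TIP3P, the ion effect is [I(A,A) − I(A,B) + I(B,A) − I(B,B)]/2. The water effect is the remainder of I(A,A) − I(B,B). Swaps that disagree beyond replicate spread will be reported as an interaction.

We will count cations by distance to the nearest RNA atom, using minima near 3.5 and 6.3 Å. Attribution to ions requires both binding and inclination to track the ion set.

Prior support is sparse, and our conclusions will not cover magnesium, the assembled frame or which setup is more accurate.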